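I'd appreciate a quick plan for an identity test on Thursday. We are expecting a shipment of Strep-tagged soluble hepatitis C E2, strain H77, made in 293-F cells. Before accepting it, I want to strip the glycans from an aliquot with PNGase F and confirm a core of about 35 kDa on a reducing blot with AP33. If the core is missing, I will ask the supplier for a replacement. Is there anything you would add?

Use AP33 on undigested E2 for identity, and size the core by Coomassie staining. Although AP33 is glycan-independent, its blot of this protein comes up blank after PNGase F, so your test would reject good material. EndoH preserves the signal but barely shifts E2 from 293-F cells.

Stain a gel carrying mock-treated E2, the digest and PNGase F alone, since the enzyme also sits near 35 kDa. If you need the core on a membrane, try the Strep tag first. Accept the shipment if undigested E2 reacts with AP33 and the stained band shifts from around 65 to 35 kDa.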